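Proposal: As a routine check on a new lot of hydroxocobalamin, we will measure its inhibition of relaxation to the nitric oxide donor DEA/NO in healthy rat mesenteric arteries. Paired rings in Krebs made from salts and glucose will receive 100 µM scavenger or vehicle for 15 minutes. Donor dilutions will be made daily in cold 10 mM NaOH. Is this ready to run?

Review: Premature breakdown of the donor is the obvious concern, and daily preparation in cold alkali answers it.

I also considered the use of a scavenger in buffer whose trace metals are unbound, since a messenger altered by contaminants may escape capture and still act. In these arteries, cysteine can miss a known nitroxyl donor unless EDTA is present, probably because copper oxidises nitroxyl to nitric oxide. That route needs nitroxyl as its starting material. DEA/NO releases nitric oxide directly, which is the very species that hydroxocobalamin is there to capture, so the difficulty doesn't arise.

Run it unchanged. Record full curves, subtract pEC50 with scavenger from control pEC50, and raise ten to that power to obtain the fold shift. A good lot should move the curve roughly four- to eightfold to the right.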